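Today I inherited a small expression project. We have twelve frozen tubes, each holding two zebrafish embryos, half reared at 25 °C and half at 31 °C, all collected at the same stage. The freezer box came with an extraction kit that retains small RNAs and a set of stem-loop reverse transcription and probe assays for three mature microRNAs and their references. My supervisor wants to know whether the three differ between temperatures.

With so little tissue, my first thought is whether I need to pilot genomic DNA removal. That matters when an assay can amplify the gene as readily as its cDNA, because leftover DNA then counts as expression. A kit's bundled DNase can leave enough to do this. For such an assay I would start with RNeasy Plus Micro and its gDNA Eliminator column, then test the RNA without reverse transcription against an ordinary gene and a multicopy repeat.

These, however, are stem-loop assays for mature microRNAs. The reverse transcription primer attaches at the end of the short RNA and supplies the binding site for one of the PCR primers. The chromosome lacks that added site, so genomic DNA does not give the product. A repeat assay might find some DNA, but the finding would not change my measurements.

I will therefore use the kit in the box, load equal inputs and run the usual negative controls. Then I will normalize to the references and compare temperatures, treating each tube as one replicate.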